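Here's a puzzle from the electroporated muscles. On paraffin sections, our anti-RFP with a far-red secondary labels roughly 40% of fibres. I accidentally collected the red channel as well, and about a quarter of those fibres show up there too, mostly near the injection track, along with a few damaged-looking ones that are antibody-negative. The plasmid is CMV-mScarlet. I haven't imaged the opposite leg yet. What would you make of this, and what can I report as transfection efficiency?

The red signal in antibody-positive fibres is most likely mScarlet that survived processing. Paraffin embedding can dim it considerably, so you'd see only the strongest expressers, typically near the track, while the antibody also detects nonfluorescent protein. Survival varies between tissues and labs, so confirm it in your muscle. The damaged, antibody-negative fibres are probably autofluorescent, as injured muscle often is.

Your efficiency is therefore the antibody figure, roughly 40%, provided the controls are clean. The double-positive fibres, about 10% of the total, would underestimate it.

I'd check these in order:

1. Image the green channel on your existing slide. Autofluorescence usually appears in both green and red, whereas mScarlet should be largely confined to red. Red fibres that also have the brightest antibody staining support mScarlet. To see the native signal alone, dewax and rehydrate an adjacent section and mount it in aqueous medium with DAPI. Skip heat retrieval, which may destroy the remaining fluorescence.
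2. Stain the opposite leg, assuming it received no plasmid, and use identical imaging settings to set your positive threshold. It won't control for injury, so include a saline or empty-vector electroporated muscle if you have one.
3. Run an adjacent electroporated section without primary antibody. Red signal that persists rules out bleed-through from your specific staining. Far-red signal in damaged fibres indicates background, especially with an anti-mouse secondary on mouse muscle, because leaky fibres take up IgG. If so, use a rabbit anti-RFP and a cross-adsorbed secondary.

Count whole cross-sections at two or three levels, since fields near the track will inflate the result. Laminin or wheat germ agglutinin in a spare channel makes outlining fibres easier. Exclude necrotic fibres from both numerator and denominator using morphology, and report their proportion separately. Don't exclude intact fibres just for having central nuclei.

Report it as "percentage of intact fibres immunopositive for mScarlet", giving the mean and spread across animals and the time after electroporation. If background prevents a clear threshold, use HRP and DAB on adjacent sections. For future muscles, fixing in paraformaldehyde before freezing will preserve the native signal more reliably and keep the soluble protein from washing out.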